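I would have read long nerve branches as healthy ones. Yet in ageing flies with flight-impairing mutations, branches often persist or grow while their synapses decay. The usual stain shows membrane, whatever the state of the synapses.

Bacillus spores are similarly deceptive. Nearly all can retain a plasmid's resistance marker while many, for unknown reasons, lack its fluorescent surface label. Both signs stop short of the result that matters.

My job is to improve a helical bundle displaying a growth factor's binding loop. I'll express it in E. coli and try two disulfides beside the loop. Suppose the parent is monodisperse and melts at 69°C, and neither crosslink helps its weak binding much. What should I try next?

I'm tempted to approve the scaffold on its shape, but shape can survive when a stricter requirement fails. Folding is my membrane stain or resistance marker, and correct loop presentation is the working synapse or glowing spore. I could be overrating the scaffold and abandoning a usable graft.

Next I'll join the far ends of the two helices carrying the loop, using scaffold residues with Cβ atoms 3.5–4.5 Å apart. Even in a bundle this stable, such a link can tighten binding over tenfold and outperform local ones, probably by realigning stiff helices. Support is limited, so I'll titrate it alongside the parent and both earlier variants from 5 nM to 50 µM, and choose by affinity and off-rate.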